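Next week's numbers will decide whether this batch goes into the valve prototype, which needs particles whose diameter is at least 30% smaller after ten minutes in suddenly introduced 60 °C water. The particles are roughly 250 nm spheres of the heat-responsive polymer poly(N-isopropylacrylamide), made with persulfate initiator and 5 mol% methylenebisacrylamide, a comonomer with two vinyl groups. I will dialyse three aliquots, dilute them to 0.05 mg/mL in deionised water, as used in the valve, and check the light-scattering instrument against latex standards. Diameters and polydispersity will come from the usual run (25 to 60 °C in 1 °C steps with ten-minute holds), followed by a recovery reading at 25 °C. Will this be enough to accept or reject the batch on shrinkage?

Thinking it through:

The stepped run takes about six hours, whereas the valve allows ten minutes after sudden heating, so the first question is whether the two reach the same size. A gel's shrinkage time is roughly its radius squared divided by the network's diffusion coefficient. A radius of 125 nm and a typical coefficient of ten square micrometres per second give about two milliseconds. Large gels of this polymer can form a dense skin on sudden heating and trap water, but even a thousandfold slowdown here would mean only seconds. Heat crosses a particle faster still. The ten-minute diameter should therefore be the equilibrium diameter that the stepped run measures.

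Slow heating could also give a different result if chains were free to escape or rearrange into new particles. The two vinyl groups of methylenebisacrylamide tie them into a covalent network, however, and 5 mol% is ample to preserve each sphere through dialysis, dilution and heating. Dialysis removes salts and residual monomer without altering that network, so the measured particles should represent those going into the valve.

Collapsed particles might stick together during the warm holds and inflate the apparent diameter. Persulfate leaves charged sulfate groups on the polymer, and their repulsion is barely screened in deionised water. At 0.05 mg/mL, both aggregation and multiple scattering should be slight, and the polydispersity and recovery readings would help reveal any clumping. The valve uses the same water, so there is no change of medium to shift the transition. Water's viscosity nearly halves between 25 and 60 °C, but a standard temperature run accounts for that when converting diffusion to diameter.

The planned measurements are very likely to be enough, and the work should go ahead as described. Accept the batch if the three aliquots show a diameter at 60 °C no greater than 70% of that at 25 °C, about 175 nm for a 250 nm start, and reject it otherwise.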